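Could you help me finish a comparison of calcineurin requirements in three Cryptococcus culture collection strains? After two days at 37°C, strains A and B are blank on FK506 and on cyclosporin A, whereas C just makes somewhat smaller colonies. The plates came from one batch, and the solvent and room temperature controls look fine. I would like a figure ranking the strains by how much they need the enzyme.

The usual figure would rank strains by growth lost on drug, but that confuses needing calcineurin with being easy to inhibit. Despite their different binding proteins, both drugs may leave working enzyme in C. Its deletion phenotype will probably be harsher, though the precedent is narrow and you must measure the difference.

1. Get two independent knockouts of each strain, preferably with native-locus complementation.
2. Plate fivefold dilutions of parents and knockouts on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A for 48 hours at 24°C and 37°C.
3. Build the ranking from untreated knockouts relative to untreated parents, adjusting for defects at 24°C.
4. Check whether C's knockout fares worse than drug-treated C, which would suggest partial inhibition. Extra drug damage to knockouts suggests additional targets.
5. Shift the warm plates to 24°C for 48 hours to separate arrested cells from dead ones.
6. Follow triplicate shaken cultures at both temperatures for up to 96 hours. C's knockout could look best on plates yet fail as badly as the others here, so show both assays in the figure.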